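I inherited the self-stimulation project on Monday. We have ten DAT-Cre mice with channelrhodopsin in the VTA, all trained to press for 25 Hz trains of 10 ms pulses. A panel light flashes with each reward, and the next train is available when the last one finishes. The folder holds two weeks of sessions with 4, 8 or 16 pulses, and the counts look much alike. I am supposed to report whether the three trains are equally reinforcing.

Before I call them equal, I need to know whether these mice could press any faster. With a lever that re-arms immediately, even a modest train can hold an animal near top speed. Matching the number of available rewards would leave that ceiling in place. What I need is a short gap, which a strong train can carry pressing across and a weak one cannot.

I will remove the panel light, since a cue can support pressing by itself, and confirm stable rates. Then I will add a 1 s lockout timed from train offset. Presses during trains and lockouts will earn nothing and be logged separately.

I cannot take 1 s on trust. The evidence is thin and labs disagree: waits of 3 s can suppress mice at every train length, yet gradually trained rats can keep working on 20 s intervals. Each session will therefore use one train length in 10-minute blocks with lockouts of 0, 1, 3, 10 and 0 s. Recovery in the last block would argue against fatigue. If all trains stay near baseline at 1 s, I will lengthen it slightly. If all approach extinction, I will shorten it.

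I will take presses from each block's last five minutes, square-root the counts, and test the within-mouse interaction of train length and lockout. Trains earned would be less sensitive because the schedule caps them.

Two checks remain. Duration is D = (pulses − 1)/frequency + pulse width, giving 0.13, 0.29 and 0.61 s. Five minutes allows about 300/(D + 1) trains, or 265, 233 and 186, so availability cannot explain less pressing for short trains. Any advantage for 16 pulses should also survive removing presses made during stimulation.

I will pilot random ratios of 5–10 too. They can separate frequencies in rats, though durations may behave differently, and 15 presses per reward can collapse responding in mice.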